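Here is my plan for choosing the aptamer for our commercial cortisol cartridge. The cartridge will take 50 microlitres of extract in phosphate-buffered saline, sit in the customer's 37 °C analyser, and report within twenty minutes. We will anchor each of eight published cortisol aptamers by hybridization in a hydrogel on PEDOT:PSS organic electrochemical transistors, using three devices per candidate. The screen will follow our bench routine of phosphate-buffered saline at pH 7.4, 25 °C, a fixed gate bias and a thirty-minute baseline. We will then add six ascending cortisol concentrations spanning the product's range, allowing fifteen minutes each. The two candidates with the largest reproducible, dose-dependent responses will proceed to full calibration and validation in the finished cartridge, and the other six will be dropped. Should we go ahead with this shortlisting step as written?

The six aptamers we drop never get another chance, so we need to ask whether the bench ranking will hold in the cartridge.

The buffer matches, and the concentrations span the product's range. Fifteen minutes per addition fits within the twenty-minute readout, although cumulative dosing could somewhat flatter a slow responder. Three devices each is thin for separating close rivals but reasonable for finding large differences, and the thirty-minute baseline should expose drift that might pass for a dose response. Extract effects and the small sample volume will need validation, but nothing stated suggests they favour a particular candidate.

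Temperature is harder to dismiss. We would be choosing at 25 °C for a product that runs at 37 °C. Our signal depends on a balance among aptamer folding, cortisol binding and pairing with the anchor, and warming shifts each by an amount that depends on the sequence. A candidate that switches well at 25 °C might partly unfold or leave its anchor at 37 °C, while one held too tightly on the bench might become our best responder.

Could we count on all eight shifting together? With different folds and potentially different anchor duplexes, we have no grounds to. Nor would later validation rescue us, because it could reveal two poor finalists without showing which discarded candidate would have worked. We don't know that the order will change, but warming the setup costs little compared with repeating cartridge development.

So let's go ahead with one change and run the whole screen, baseline included, at 37 °C, with prewarmed solutions in covered wells so that temperature steps and evaporation don't masquerade as signal. I expect the response sizes to shift, and while I'm unsure whether the top two will differ, I'm confident this is the sounder basis for choosing them.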